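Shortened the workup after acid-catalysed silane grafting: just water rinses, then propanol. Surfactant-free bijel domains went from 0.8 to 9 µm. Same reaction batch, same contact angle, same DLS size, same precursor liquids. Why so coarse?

My best bet is that the particles are still acidic, particularly if you dropped a neutralisation step. Water rinses can leave them near pH 3, and the last aqueous pH affects their charge even in propanol. With no surfactant, weakly ionised particles can give far coarser domains while contact angle and DLS barely change, though the mechanism isn't settled.

Redisperse a portion in water, measure the pH and bring it to 7 to 8 with 0.1 M NaOH. Don't overshoot, as silica dissolves above pH 10. Finish with two propanol exchanges, and check that electrophoretic mobility there has become more negative, even slightly. Run it alongside the original at equal solids. The best pH depends on grafting and liquids, so try both 7 and 8.

Next is leftover silane and its oligomers. Water removes them poorly, and they can compete for the new interface and lower its tension, so the particles jam later. Third is water carried through an incomplete propanol exchange, which shifts the precursor composition and can leave you with less silica than you think.

If raising the pH doesn't help, spin down some of the suspect dispersion and use its supernatant in place of the propanol with your fully worked-up particles. If they now give coarse domains, the cause is in the liquid. Dry a little supernatant, since an oily film suggests silane, and compare its pendant drop tension with a clean propanol control diluted identically into your oil and water. Check conductivity after dilution in water for salt, and use Karl Fischer for water. If the supernatant is harmless, check the solids by dry weight and suspect material adsorbed on the particles.

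To remove silane, wash three or four times with propanol or ethanol, redispersing fully and discarding the supernatant each time. Include a toluene or acetone wash if oily residue persists. For salt, rinse with alcohol and water until the conductivity levels off. Either way, reset the aqueous pH before the final two propanol exchanges. Do it soon and keep the pellet wet, because leftover silane keeps condensing. If it stays coarse, the residue has probably bonded, and I'd regraft using the full workup.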